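It would be easy to write off Impatiens buds as impossible to transform. After the customary two or three days with Agrobacterium, the bacterium used to deliver genes, few or none express the new DNA. Yet six or seven days work well, for reasons nobody knows.

I read something similar about prion-infected brain slices. Those from ordinary mice lose neurons months later than those that overproduce prion protein. An endpoint adapted from the fast slices finds no damage, leaving a protective drug nothing to prevent. In each case, a timetable made for quick material turns a delay into an apparent inability.

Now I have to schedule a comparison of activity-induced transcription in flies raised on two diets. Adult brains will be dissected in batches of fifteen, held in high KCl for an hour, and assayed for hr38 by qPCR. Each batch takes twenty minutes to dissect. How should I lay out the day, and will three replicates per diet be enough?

Before counting tubes, I should ask where that hour came from. It suits optogenetic and thermogenetic firing, and a slower process stopped then would show only its beginnings. Those stimuli correspond to the fast slices, and my KCl brains to the ordinary ones or the buds. With little induction for diet to alter, I could wrongly decide that diet makes no difference. Only the pattern carries over, as the cause of the lag in flies is unknown.

KCl induces activity genes slowly in dissected brains. At 60 minutes hr38 is up about 2.5-fold, a mere 1.3 cycles, so I'll build the day around 90-minute incubations in 85–90 mM KCl, with NaCl lowered equally. I'll alternate diets, start batches about half an hour apart, and lyse each on its own timer, leaving gaps in the dissecting to do so. Each diet gets time-matched saline and freshly dissected controls. Whether three replicates suffice I'll decide from the shift and scatter in a pilot harvested at 90 minutes.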